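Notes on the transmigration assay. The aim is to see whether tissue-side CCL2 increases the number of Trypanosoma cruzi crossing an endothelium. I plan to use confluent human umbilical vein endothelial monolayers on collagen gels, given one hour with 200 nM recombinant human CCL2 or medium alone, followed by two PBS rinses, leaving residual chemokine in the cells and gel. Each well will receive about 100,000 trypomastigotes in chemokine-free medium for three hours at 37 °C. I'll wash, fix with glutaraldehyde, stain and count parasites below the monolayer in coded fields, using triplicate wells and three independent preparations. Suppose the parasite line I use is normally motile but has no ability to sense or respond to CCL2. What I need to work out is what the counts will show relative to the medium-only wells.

Since your parasites cannot respond to CCL2, any difference would have to come from what the treatment does to the cells or gel. The strongest candidate is the endothelium itself. Your 200 nM is a high dose, about 1.7 µg/mL, and rinsing deliberately leaves some behind. CCL2 can loosen junctions through endothelial CCR2, particularly in brain microvascular cells. To raise your counts appreciably, though, it would have to open routes usable by an organism a micrometre or more wide, or make the cells more permissive, for a good part of the three hours. Resting, confluent umbilical vein cells generally express little CCR2 and make CCL2 themselves, so I would expect any such effect to be small.

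The recombinant preparation could also bring endotoxin, which activates endothelium. At a typical specification below 0.1 EU/µg, you would add roughly 0.02 ng/mL at most, for one hour before rinsing, which is unlikely to do much. The chemokine is far too little protein to change the collagen's structure. The PBS rinses, fixation and staining are shared by both arms, so any junctional disturbance or parasite loss from them should be similar.

I would expect about the same counts in CCL2 and medium-only wells, a ratio near one, with both showing the baseline crossing of motile trypomastigotes. An endothelial effect is possible but is not the likeliest outcome. If you do see a reproducible increase with this line, it would point to the host cells or the preparation, and I would check labelled-dextran permeability and endothelial CCR2 blockade in parallel wells.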